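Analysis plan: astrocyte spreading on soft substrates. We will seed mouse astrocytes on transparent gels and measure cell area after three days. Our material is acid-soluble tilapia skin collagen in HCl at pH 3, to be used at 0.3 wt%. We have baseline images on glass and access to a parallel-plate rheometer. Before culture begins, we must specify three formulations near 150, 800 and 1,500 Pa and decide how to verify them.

We will gel the acidic collagen directly with EDC and NHS, without neutralizing buffer, fixing the NHS:EDC molar ratio at 0.1. The customary 0.5 makes stiffness respond irregularly to dose. Final EDC/NHS concentrations will be 22/2.2, 50/5 and 100/10 mM, with NaCl held constant. We exclude 10 mM EDC because it cannot form a stable gel, and doses above 100 mM because stiffness levels off there, although it does not fall. Since lots vary, we will measure storage modulus at 37 °C after 24 hours and analyze cell area against those measurements.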